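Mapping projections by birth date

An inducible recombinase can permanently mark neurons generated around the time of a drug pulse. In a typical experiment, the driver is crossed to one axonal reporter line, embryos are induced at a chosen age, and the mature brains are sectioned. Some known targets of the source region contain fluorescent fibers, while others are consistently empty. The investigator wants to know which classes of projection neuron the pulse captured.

An empty target excludes a class only if the reporter can display that class. Some reporters barely label particular neurons even after recombination. TRE-tdTomato-sypGFP, for example, largely misses main olfactory bulb mitral axons. Such gaps recur in every animal and make drivers look more selective than they are.

First identify recombined cells across induction times with a broadly expressed, directly Cre-dependent nuclear reporter. Then perform the two decisive controls. Induce the tracing reporter when the missing class should be abundantly tagged; if its axons remain invisible, their absence at other ages is uninformative. Also repeat the original induction with a reporter at a different locus, holding drivers, dose and timing constant.

Compare subtypes across reporters by density (labeled cells per layer length) and composition (subtype count over all labeled cells). Trust shared patterns. Accept a projection seen with only one reporter if it traces to labeled source neurons and does not arise from cells within the target.

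With a single unvalidated reporter, state where axons were detected and that other populations may also have been tagged.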